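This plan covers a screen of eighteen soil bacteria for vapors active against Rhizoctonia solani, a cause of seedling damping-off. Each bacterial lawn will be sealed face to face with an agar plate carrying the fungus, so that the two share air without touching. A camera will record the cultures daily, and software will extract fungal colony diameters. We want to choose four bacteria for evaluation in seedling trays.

**Outcomes.** We will base selection on both expansion during exposure and regrowth afterward. The camera cannot distinguish a living, arrested colony from a dead one. Vapors that accumulate slowly could kill a colony that is already wide, while the smallest colony could recover fully in clean air.

**Design.** Every bacterium will face at least two fungal strains, with three assemblies per pairing, because susceptibility to killing can differ between strains. Controls will face either sterile medium or a non-antagonistic bacterium. The latter sets the baseline, since any respiring neighbor alters the air in a sealed space.

**Inhibition.** Using images taken before controls touch the rim, we will compute 100 × (C − T)/C, with C the diameter opposite sterile medium and T the diameter opposite bacteria. We will note any paling as a possible sign of lysis.

**Survival.** After the same exposure time, we will take a plug of fixed size and position from every fungal colony, including controls and those barely inhibited. Plugs will be incubated on fresh agar away from all bacterial cultures. Once control plugs have grown well, vitality will be 100 × treated regrowth/control regrowth, with the plug width subtracted from both. We will read zero as probable killing and values near 100 as full recovery.

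**Quality checks.** We will compare replicates and record what emerges from each plug. Any bacterial carryover will be flagged, because ongoing suppression could be mistaken for death.

**Selection.** Both outcomes will be tabulated by strain, without a combined score, as no weighting is validated. Bacteria that eliminate or sharply lower regrowth of one strain and inhibit the others beyond baseline come first. Other killers and the strongest reversible inhibitors fill the remaining places. If everything regrows normally, inhibition across strains will decide.

**Follow-up.** After identity and safety checks, both types will enter trays, ideally with naturally infested soil, to learn which protects better. This screen will miss bacteria that act by inducing plant resistance.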